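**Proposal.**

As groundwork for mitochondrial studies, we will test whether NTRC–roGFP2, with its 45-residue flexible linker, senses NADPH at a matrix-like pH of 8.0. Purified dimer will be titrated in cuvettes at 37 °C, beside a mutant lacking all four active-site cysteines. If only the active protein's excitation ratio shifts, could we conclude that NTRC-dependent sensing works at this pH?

**Review.** A long fusion mentioned alongside an organelle made me think of failed delivery, where a sound protein never reaches its workplace. Dark-incubated leaf cells can likewise leave a protein short of its chloroplast membranes, probably for lack of a proton gradient. This sensor's 45-residue form fails to accumulate in mitochondria, which is why imaging there uses a 30-residue linker.

Such a failure requires a boundary to cross, however, and a cuvette has none. Protein and NADPH share one solution, where both linker lengths respond alike. The proposed result would support your conclusion. Run the titration with the existing protein.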